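Something labelled "off" often keeps part of its activity, and whatever that part does can be misread as happening without it.

Fruit flies carrying a classic deletion in the receptor gene draper prune their developing neurons almost normally, which suggests that a second receptor shares the work. But the deletion leaves some protein. Removing the protein entirely disrupts pruning consistently.

Likewise, a tetracycline-controlled gene switch that shuts properly in E. coli can run almost fully on in Pseudomonas putida, possibly for lack of repressor. Cultures given no inducer then make a false negative control. In both cases, a label stands in for a measurement.

Exercise.

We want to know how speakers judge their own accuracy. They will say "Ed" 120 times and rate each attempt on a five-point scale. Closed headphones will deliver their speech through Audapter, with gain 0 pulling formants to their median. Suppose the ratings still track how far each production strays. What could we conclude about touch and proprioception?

Solution. Gain 0 is our unmeasured "off", corresponding to the deletion and the uninduced culture. Proprioception corresponds to the second receptor, an alternative invoked because the first route supposedly cannot operate. Any audible remainder would make the ratings look more independent of hearing than they are. The resemblance is only logical, since the software probably falls short through imperfect formant estimates and filters.

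In Audapter, gain 0 can leave about half the measured deviation, although whether speakers can hear that remainder is unknown. Record the microphone and headphones, and track both with independent software. Over 40–60% of the vowel, express formants in cents from the speaker's baseline median, then divide mean heard distance by mean produced distance. Repeat over 5–30%. Unless heard deviation is negligible from early on, report only that accurate self-rating survives the measured reduction.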